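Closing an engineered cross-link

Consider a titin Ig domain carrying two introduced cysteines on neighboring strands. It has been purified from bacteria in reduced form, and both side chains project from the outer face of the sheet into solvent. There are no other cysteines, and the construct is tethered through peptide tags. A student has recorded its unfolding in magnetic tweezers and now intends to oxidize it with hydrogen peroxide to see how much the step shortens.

Peroxide alone is a sound choice here. It becomes inadequate when a pair lies within the folded core, where oxidation can stall for days and a copper catalyst is called for. These side chains face the solvent, so the oxidant reaches them directly.

The student should remove any reductant, add peroxide as planned, desalt, and compare steps with the reduced recordings. Each residue enclosed by the bond removes roughly 0.4 nm of contour length. No TCEP treatment should follow, since it would cleave an accessible cross-link like this one.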